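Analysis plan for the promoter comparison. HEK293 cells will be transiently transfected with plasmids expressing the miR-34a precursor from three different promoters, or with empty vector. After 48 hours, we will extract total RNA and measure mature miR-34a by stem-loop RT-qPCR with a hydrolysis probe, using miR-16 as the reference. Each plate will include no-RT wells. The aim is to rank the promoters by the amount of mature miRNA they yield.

Promoters will be ranked using DNase-treated RNA. Plasmid survives extraction, and the assay can detect precursor-encoding DNA despite its probe. Because that signal mostly requires reverse transcription, negative no-RT wells will not count as evidence against it.

For each construct, we will digest one aliquot with DNase I, mock-treat another, heat both to inactivate the enzyme, and reverse transcribe equal amounts. Taking ΔCt as Ct(miR-34a) − Ct(miR-16), we will estimate inflation as 2^(ΔCt treated − ΔCt mock). Values above one, beyond replicate error, will indicate interference. Plasmid alone, processed both ways, will verify digestion.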